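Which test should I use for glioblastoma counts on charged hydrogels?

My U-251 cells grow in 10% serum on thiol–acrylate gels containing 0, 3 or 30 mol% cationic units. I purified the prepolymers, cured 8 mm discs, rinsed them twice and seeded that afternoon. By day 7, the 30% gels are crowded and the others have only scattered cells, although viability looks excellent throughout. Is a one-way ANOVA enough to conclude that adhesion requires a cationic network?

That analysis could declare charge necessary when your neutral gels merely need more cleaning. Two rinses probably leave unbound polymer or solvent, whose effect strong charge can mask. Even a gap of around tenfold can close. Good viability does not exclude this, as unattached cells are lost during staining.

Repeat all three formulations with rinsed discs and discs dialyzed after curing for several days, using abundant water changed daily. Follow dialysis with one hour in 70% ethanol, and add an undialyzed ethanol group. Give everything three sterile PBS washes and an hour in medium at 37°C, then seed simultaneously with plastic controls.

Take a count a few hours in, and measure live density, area and circularity at days 3 and 7. Use a two-way ANOVA on biological replicates to test the charge-by-purification interaction. If the 30%-to-0% density ratio heads toward one because the neutral gels gain cells, the requirement disappears.

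Neither the responsible residue nor the minimum dialysis time is known. Extend the soak until neutral counts plateau, and remeasure stiffness and swelling afterward.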